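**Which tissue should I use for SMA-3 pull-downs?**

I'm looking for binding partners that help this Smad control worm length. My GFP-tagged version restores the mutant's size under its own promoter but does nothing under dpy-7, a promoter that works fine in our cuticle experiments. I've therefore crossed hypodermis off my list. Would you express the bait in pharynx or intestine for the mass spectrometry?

Dropping hypodermis now could cost you the very partners you want. Collagen promoters such as dpy-7 and rol-6 can handle cuticle genes well and still fail at Smad rescue.

Move your fusion behind elt-3. Also inject pharyngeal versions (myo-2 and marg-1) with and without your existing construct, then compare length gains over array-free siblings across several lines. An apparent dud can boost rescue considerably. If either test is positive, keep hypodermis for your pull-downs. Some labs do get rescue from dpy-7, so compare it directly with elt-3 yourself.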